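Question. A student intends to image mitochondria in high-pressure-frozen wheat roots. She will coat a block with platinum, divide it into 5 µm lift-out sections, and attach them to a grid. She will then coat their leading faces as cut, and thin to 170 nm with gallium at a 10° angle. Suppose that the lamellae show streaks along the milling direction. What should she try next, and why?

Model answer. Her protective layer rests on a rough foundation, and the obvious repair, smoothing that foundation, requires a cut through a second, unshielded surface. Such a cut probably copies the second surface's defects onto the first, so that roughness is replaced with grooves and the layer is still faulty.

The foundation here is the leading face. The second surface is the section's top, newly exposed when the block was divided. If she merely adds a polish, even a low-current one, streaks may persist, and she may wrongly decide that face preparation is irrelevant. Depositing perpendicular to the rough face won't eliminate the gaps either.

She should add two steps ahead of the face coating, a top cap and then a polish. The cap takes about 20 seconds of organometallic platinum with the grid normal to the injector. The polish is a 30 kV, 1 nA cleaning cross-section with the grid normal to the beam. Only then should she coat the face, for about 60 seconds at 10°.

Because outcomes differ among laboratories, she should verify this on a trial section, inspecting the face before its coating. If it is grooved and the cap has worn away, she should lengthen the first deposition.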